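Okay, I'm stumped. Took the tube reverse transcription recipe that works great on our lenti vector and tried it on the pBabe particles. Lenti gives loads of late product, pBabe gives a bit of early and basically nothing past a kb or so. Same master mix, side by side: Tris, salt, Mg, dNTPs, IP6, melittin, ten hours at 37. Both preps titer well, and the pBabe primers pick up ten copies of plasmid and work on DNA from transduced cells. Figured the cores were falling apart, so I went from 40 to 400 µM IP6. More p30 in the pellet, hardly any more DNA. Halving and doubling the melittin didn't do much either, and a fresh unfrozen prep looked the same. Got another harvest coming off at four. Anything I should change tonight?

Yes, add 6.7 mM neutralized ATP. Your mix has no ribonucleotides, which MLV can need for long DNA even when its cores are stable. CTP also works, but GTP and UTP don't. Use 3.3 mM MgCl₂ without compensating for chelation. Go back to your usual melittin and 40 µM IP6, since 400 inhibits synthesis.

The ATP requirement may depend on the buffer, and MLV RT needs more dNTP than HIV RT. As a backup, cross 0.5 and 2 mM of each dNTP with magnesium at half, equal to and 2 mM above total nucleotide. With spare particles, try 2 mM DTT, 0.5 mM spermidine, or 0.02% Triton replacing melittin, each separately.

Include your original mix and a tube without dNTPs, since that early signal could be preexisting DNA or plasmid. Sample at two and ten hours and compare late yields. Freeze leftover harvest in aliquots so you can try adding cytosolic extract if nothing moves.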